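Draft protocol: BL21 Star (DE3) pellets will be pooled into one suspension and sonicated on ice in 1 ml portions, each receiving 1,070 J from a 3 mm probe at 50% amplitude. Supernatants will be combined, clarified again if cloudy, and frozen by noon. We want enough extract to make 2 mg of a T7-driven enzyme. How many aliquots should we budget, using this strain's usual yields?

Comments: Variation between cultures would normally complicate the budget, but pooling gives you a single batch. The weak point is borrowing a normal yield for an unusually intense treatment. Once a step has released its product, further force can reduce what is usable. Nuclei from frozen shrimp digestive gland come free on thawing, and detergent can then wreck them, probably because they lie exposed.

Your dose is twice this setup's optimum, so the extract will underperform and your stock may run out early. Freezing without run-off, a warm incubation, is right for this strain near 540 J/ml. At 1,070 J/ml, run-off helps restore activity, though by an uncertain amount. Fix that pairing before counting tubes.

1. Preferably, reduce the dose to 540 J/ml, clarify and freeze directly.
2. If you keep 1,070 J/ml, schedule an hour at 37°C after clarification, then respin at 12,000 × g for 10 minutes at 4°C before freezing.
3. Measure your enzyme's soluble yield in triplicate, and calculate the aliquots from that.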